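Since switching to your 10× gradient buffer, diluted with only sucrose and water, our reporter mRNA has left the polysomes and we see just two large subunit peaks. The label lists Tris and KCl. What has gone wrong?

The likeliest cause is missing magnesium. Going by the label, our concentrate supplies only Tris and KCl, so diluting it with sucrose and water leaves nothing to provide the magnesium that holds ribosomes together. They separate into subunits and release the mRNA, explaining both observations.

Remake both sucrose solutions with 1× buffer and 5 mM MgCl2, which is 250 µL of 1 M stock per 50 mL, or match your previous recipe. For eukaryotic samples, add fresh 100 µg/mL cycloheximide and 1 mM DTT. Bacterial ribosomes usually need about 10 mM magnesium. Supplement the lysis buffer too if it uses this concentrate, and start with fresh lysate, since adding magnesium back won't rebuild polysomes.

To confirm, split a lysate made with magnesium between supplemented and unsupplemented gradients, including your old buffer if any remains. Polysomes and the reporter should return together in the supplemented tube.

If you still see only subunits, check for EDTA in the lysate and confirm that the final KCl is around 100–150 mM, since high salt also promotes dissociation. RNase contamination is less likely because it typically produces one large monosome peak. Should only the old buffer work, use that for now and send us the lot number and both traces so we can investigate.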